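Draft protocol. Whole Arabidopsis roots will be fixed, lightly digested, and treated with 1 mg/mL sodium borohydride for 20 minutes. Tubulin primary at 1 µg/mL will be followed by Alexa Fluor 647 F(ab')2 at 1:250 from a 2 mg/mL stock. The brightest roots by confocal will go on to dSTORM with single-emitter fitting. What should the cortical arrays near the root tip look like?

Comments. This draft maximizes total signal for a technique that depends on distinguishing individual signals. Where emitters must be found singly, a brighter specimen often means more simultaneous flashes and more light from the wrong depth.

Your secondary works out to 8 µg/mL. A confocal pinhole rejects unfocused light, but your dSTORM camera will collect it, because walls restrict TIRF. Add overlapping blinks from bundles, and the arrays may reconstruct as shapeless clouds. Picking the brightest roots could select the worst ones.

Ordinary secondary concentrations can prevent reconstruction in whole mounts. Results elsewhere are inconsistent, so build in this test:

1. Retain the primary at 1 µg/mL.
2. Stain separate roots with 0.02, 0.04, 0.1 and 0.4 µg/mL secondary for three hours at 37°C, keeping a few at 8 µg/mL for comparison. Wash and postfix.
3. Record 20,000-30,000 frames just below the critical angle, and rank conditions by localization precision, including background, in place of confocal brightness.
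4. Adopt the best one whose filaments have no gaps, expecting roughly 0.04-0.1 µg/mL.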